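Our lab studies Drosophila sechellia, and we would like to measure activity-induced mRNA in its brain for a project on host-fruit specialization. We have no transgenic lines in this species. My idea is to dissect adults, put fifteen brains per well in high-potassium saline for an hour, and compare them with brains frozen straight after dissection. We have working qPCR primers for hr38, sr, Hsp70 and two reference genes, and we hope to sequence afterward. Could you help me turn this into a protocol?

The most useful change is to plan for about 90 minutes in potassium and check that timing before sequencing. In D. melanogaster, an hour works for optogenetic or thermogenetic stimulation, but KCl induces activity genes more slowly. At that point hr38 is up only two- to threefold, sr has barely moved, and stress genes make up most of the response. You could mistake the same pattern for a peculiarity of your species.

The evidence for 90 minutes is limited even in melanogaster, and the peak may be later, so treat it as a starting point for sechellia.

1. Bring your saline to 85–90 mM KCl and subtract the added amount from its NaCl, so that osmolarity stays constant.
2. Set up independent replicate wells for 60, 90 and 120 minutes. Leave the brains in the solution throughout, and lyse each well the moment its time is up.
3. Give every time point its own normal-saline wells, and keep your freshly dissected samples too. Your present comparison would credit potassium with everything that happens to a brain sitting in a dish.
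4. Run qPCR with hr38 as the main marker, sr as support, and Hsp70 as an indicator of stress. A fold change F corresponds to log2(F) cycles, so a doubling moves the curve by just one cycle. Judge each shift against the spread among your replicates.
5. Sequence the earliest time at which activity markers clearly exceed the matched controls and stress no longer dominates. Look at the fresh samples as well, since stress shared by both incubated groups can cancel out.
6. Examine the gene list. If it is short and full of heat-shock genes, with little hr38 or sr, suspect an early harvest before concluding that depolarization failed.

Treat the resulting genes as KCl-responsive candidates until you can confirm them with a second stimulus, because overlap between stimuli is small. If you later obtain an optogenetic line and need a larger response, try stimulating living flies and collecting at 60 minutes.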